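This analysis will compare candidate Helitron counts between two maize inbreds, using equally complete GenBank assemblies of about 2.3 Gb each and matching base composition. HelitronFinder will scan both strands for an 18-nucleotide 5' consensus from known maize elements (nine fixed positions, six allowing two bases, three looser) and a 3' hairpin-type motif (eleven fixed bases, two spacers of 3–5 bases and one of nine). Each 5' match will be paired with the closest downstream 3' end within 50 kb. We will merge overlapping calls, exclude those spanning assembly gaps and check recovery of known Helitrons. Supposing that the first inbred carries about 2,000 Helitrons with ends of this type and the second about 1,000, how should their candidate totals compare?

Reading the totals depends on how many pairs would arise by chance, which we can estimate roughly using equal base frequencies. Nine fixed and six two-base positions match once per 17 million sites. Both strands together offer 4.6 billion sites, giving about 270 chance 5' matches, or nearer 120 if the looser positions each allow three bases.

The 3' motif has eleven fixed bases and nine spacer combinations, so it occurs about once per 470 kb. A chance 5' match therefore has about a 10% probability of finding one within 50 kb, and real Helitron ends add only a percentage point or two. That gives roughly 15–35 spurious candidates per genome.

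Even several times that background would barely move a comparison of 2,000 with 1,000. Matching size, composition and completeness should also make background and recovery similar in both assemblies.

The first inbred should therefore yield about twice as many candidates as the second, close to 2,000 versus 1,000 if recovery of known elements is high.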